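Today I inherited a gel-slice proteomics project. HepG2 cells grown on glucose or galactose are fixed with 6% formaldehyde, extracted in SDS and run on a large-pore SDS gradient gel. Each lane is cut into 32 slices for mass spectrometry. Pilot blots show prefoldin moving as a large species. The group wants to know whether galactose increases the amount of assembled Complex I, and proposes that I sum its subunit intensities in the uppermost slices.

That sum would measure how much Complex I was covalently tied together, which could be a small part of what was assembled. An SDS gel pulls apart everything else. Prefoldin is cytosolic, whereas Complex I extends into the mitochondrial matrix and can remain largely unlinked under fixation that preserves many other complexes. I expect most of its subunits far down the lane with either sugar. Here is my order of work.

First, and most important, I need evidence from the right compartment. I'll blot a formaldehyde series, aiming for most tubulin beyond dimers without pushing most GAPDH beyond tetramers. Alongside those I'll probe Complex I and the small mitoribosomal subunit. A surviving MICOS complex wouldn't reassure me, since it can hold while those two come apart.

Second, I'll extract in 4% SDS at 37 °C or below and load without boiling. The 95 °C reversal waits until the slices are cut. Denatured standards on the same gel will give each slice an apparent mass.

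Third, I'll divide each peak's apparent mass by that protein's monomer mass. Values around one across the complex suggest dissociation. Anything at about two or less, or stuck in the well, stays out of interaction calls.

Fourth, I'll take the median Pearson correlation over all subunit pairs and look at where the peaks lie. Small free proteins can share slices and correlate beautifully.

Fifth, I'll run unfixed, mildly solubilized samples from both media on blue native gels. If Complex I is whole there but monomeric in the fixed lanes, inadequate crosslinking is the likely reason, and the native lanes will answer the galactose question.

My expectation rests on limited evidence from column separations, so that last comparison matters. I could try an NHS-diazirine reagent or another formaldehyde dose, but I can't promise that either would help.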